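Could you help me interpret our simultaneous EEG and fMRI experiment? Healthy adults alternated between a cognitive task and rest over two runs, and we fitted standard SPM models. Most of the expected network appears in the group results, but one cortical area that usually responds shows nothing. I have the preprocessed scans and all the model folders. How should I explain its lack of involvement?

Before explaining it, find out whether SPM analysed that area. EEG leads may darken cortex below the default masking cutoff, and exclusion in just one person removes it for the whole group.

Check the area in every individual mask and the group mask, then look for matching shadows in the mean functional images. If dim signal survives, scale each person's normalised, smoothed volumes voxelwise by the grand mean image divided by their own mean image, guarding against tiny denominators. Rerun both model levels and verify coverage. Without usable signal, call the area not assessable.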